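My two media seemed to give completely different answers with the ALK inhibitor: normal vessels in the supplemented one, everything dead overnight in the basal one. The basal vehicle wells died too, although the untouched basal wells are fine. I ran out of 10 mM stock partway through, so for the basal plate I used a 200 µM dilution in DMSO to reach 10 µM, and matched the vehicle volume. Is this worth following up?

Not as a medium effect, because DMSO almost certainly killed those wells. Going from 200 µM to 10 µM is a 1:20 dilution, giving 5% DMSO, versus 0.1% from your 10 mM stock. That explains why the vehicle wells died while untouched wells survived.

1. Get fresh 10 mM stock and dilute it 1:1,000 into warm medium.
2. Repeat both media side by side, each with inhibitor, 0.1% DMSO and untouched wells.
3. If you want confirmation, add a 5% DMSO well in each medium.

Your remaining 200 µM solution only reaches 0.2 µM at 0.1% DMSO, so it can't substitute. If 0.1% vehicle also kills, try a fresh bottle of DMSO. A difference between media is worth pursuing only if it persists with healthy vehicle controls.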